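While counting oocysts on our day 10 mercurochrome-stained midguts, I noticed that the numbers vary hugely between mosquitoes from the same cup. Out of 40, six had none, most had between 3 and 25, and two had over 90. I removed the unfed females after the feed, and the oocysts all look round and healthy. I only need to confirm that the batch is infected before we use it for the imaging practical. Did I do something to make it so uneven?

No, that spread is normal, and your batch is well infected. You have 34 of 40 positive, or 85% prevalence, with healthy oocysts, which is plenty for an imaging practical.

Oocyst counts are typically overdispersed, with a few zeros, many modest counts and the occasional very heavily infected gut, even within one cup. Females differ in blood meal size, digestion, gut bacteria and immune response, and only a tiny fraction of ingested parasites get through the midgut wall. Removing unfed females was right, but even fully fed ones can escape infection.

Record the prevalence, median and range, and keep the rest on sugar at their usual temperature and humidity. For the practical, allow about three mosquitoes per student or pair to cover negatives and torn guts. If the session is several days away, bear in mind that oocysts will begin rupturing and the mosquitoes may become infectious, so follow your insectary's containment rules and consider dissecting ahead. Guts fixed in 4% formaldehyde for about 30 minutes and stored in PBS at 4 °C make a handy backup, and a photograph of a heavily infected one will show students what to look for.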